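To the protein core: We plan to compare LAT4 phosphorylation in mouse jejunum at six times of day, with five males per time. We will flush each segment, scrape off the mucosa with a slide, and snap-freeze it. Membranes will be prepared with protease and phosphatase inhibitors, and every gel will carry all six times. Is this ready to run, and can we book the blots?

Differences between gels would be the usual concern in a time course, but having every time on each gel covers that. I would look instead at the collection, which crushes the target together with its surroundings well before you measure it.

Components left in contact go on reacting whenever conditions allow, so the original form dwindles and its products accumulate. In pull-down assays, a truncated protein can vanish from cold lysate despite an inhibitor cocktail, possibly through the proteasome, and then pass for a poor binder.

Your slide probably ruptures cells and mixes them with mucus and digestive proteases, which could act before freezing and again on thawing. Full-length LAT4 would read low, and thirty mice might yield no interpretable ratios.

Please hold the booking, because scraped mucosa can leave LAT4 too degraded to blot. Isolating villi takes longer, but gives usable protein in which daily phosphorylation changes remain detectable. Work at 0–4°C in calcium- and magnesium-free PBS, with your inhibitors present from collection. Open the gut, gently wipe off the mucus, and wash 1–2 cm pieces three times in 20 mL. Rotate them for 30 minutes in 2 mM EDTA, then release the villi by inversion in fresh PBS and pellet them before lysis. Send us a pilot preparation, and we will check for full-length LAT4 and fragments before you commit the cohort.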